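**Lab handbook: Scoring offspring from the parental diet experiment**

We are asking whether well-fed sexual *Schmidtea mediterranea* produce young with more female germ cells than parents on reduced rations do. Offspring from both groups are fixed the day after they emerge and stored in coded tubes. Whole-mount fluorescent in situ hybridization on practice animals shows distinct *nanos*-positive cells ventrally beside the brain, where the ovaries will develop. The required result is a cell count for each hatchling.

1. **Pair the *nanos* probe with *piwi-1* in a second color, and add DAPI.** This step matters most. Only about two-fifths of the *nanos* cells in this area express *piwi-1*. The remainder are probably somatic, so *nanos* alone gives roughly 2.5 times the germ cell number, and an apparent diet effect could come from the wrong cells.
2. **Inspect the dorsolateral cells first.** Male counts have no such excess, so almost every *nanos* cell there should show *piwi-1*. Check neoblasts at your ventral scoring depth too, because faint staining would make you reject real germ cells.
3. **Work slice by slice, omitting the eyes.** Call each color independently and require both around one nucleus. Flattened stacks can merge a neoblast with an adjacent cell.
4. **Compare diets using double-positive cells per hatchling.** Log cells lacking *piwi-1* separately. The expected fraction is thinly documented, and this tally lets you check it in each group.
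5. **Reserve *klf4l* for subdividing the total.** Making it a requirement would omit close to half of the female germ cells.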